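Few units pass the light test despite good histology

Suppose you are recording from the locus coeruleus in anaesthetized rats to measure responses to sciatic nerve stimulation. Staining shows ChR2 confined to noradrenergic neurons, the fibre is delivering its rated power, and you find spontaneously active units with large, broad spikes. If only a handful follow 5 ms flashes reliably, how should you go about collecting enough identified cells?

**First suspect:** The flashes are too short. Some opsin-expressing neurons in rat locus coeruleus respond slowly and variably, probably because small photocurrents take longer to bring them to threshold. Under anaesthesia, some light-excited units need about 0.1–1 s of illumination, so failure at 5 ms does not show that a cell lacks opsin.

**Remedy:** Retest each spontaneously active unit whose spikes are large and last at least 1 ms. Start with 1 s pulses of 445 nm light at 20 mW, and retain the unit if its rate climbs above baseline. Then use 5–100 ms pulses to assess locking. Units that lock have good evidence of tagging, whereas a rate increase alone leaves room for indirect excitation or heating.

**Check:** Labs differ in their results, so give long pulses to slices prepared with the same injection. Expect excitation in labelled cells only. Should unlabelled neighbours also speed up, report the slow responders as their own group.

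**Decision:** With the expected slice result, add the slow units to the sciatic dataset as provisionally tagged, each listed with the pulse length it needed.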